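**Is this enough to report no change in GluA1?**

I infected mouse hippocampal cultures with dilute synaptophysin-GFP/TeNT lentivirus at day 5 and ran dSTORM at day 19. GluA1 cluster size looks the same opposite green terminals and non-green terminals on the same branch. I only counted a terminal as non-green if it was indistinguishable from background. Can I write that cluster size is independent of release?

**Best answer:** That claim could mistake a comparison between two largely silenced groups for a lack of effect. TeNT works catalytically, so even terminals with background-level GFP may have lost their VAMP2. Your strict cutoff cannot catch them. How often this happens is poorly established, but staining for uncleaved VAMP2 will tell you for your dishes.

Repeat with sister cultures given synaptophysin-GFP alone, also sparsely at day 5, and compare green-contacted synapses between the two viruses, using coverslips as replicates. Your null may survive, but for now it is inconclusive.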